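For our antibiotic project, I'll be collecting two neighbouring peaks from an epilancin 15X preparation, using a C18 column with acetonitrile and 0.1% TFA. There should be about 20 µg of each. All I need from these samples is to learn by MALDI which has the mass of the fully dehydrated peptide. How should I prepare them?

Basic peptides bring the eluent's anions along when dried, so it is sensible to ask whether those could distort your measurement. Both samples will contain trifluoroacetate. In a growth assay, that makes epilancin 15X seem much less active, by an unknown route, and you would first lyophilize it from 2 mM HCl at least three times.

Your answer, though, rests entirely on covalent mass. A counterion cannot change the 18 Da difference left by a missed dehydration, and TFA is a routine ingredient of MALDI samples. Simply dry each fraction, dissolve it in a little water, spot it with your usual matrix, and compare the measured masses with the calculated one.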